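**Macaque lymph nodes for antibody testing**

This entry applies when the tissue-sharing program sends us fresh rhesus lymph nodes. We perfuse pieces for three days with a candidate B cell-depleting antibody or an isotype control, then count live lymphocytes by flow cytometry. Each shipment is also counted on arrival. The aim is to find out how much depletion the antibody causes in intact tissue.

1. Skip the standard collagen sponges, because they allow washout and cell death that can resemble depletion.
2. Set four 3 mm pieces in 300 µL of 0.5% agarose at 40 °C before perfusing, to improve retention and survival.
3. Keep any CAR T comparison arm embedded too. Narrow pores notwithstanding, enough cells enter from the medium to reduce B cells in around 48 hours, though infiltration is sparse.
4. Initially, run a sponge chamber alongside and compare viability and escaped cells, because the supporting evidence is modest and from human tissue.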